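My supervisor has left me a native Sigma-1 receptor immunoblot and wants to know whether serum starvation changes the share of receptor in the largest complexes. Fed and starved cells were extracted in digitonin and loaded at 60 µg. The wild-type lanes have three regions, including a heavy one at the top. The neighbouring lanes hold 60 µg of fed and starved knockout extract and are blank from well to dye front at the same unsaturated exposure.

I first need to decide whether the top region counts. It would be suspect if it survived deletion of the receptor, as can happen with heavily loaded RIPA lysate despite a clean SDS-PAGE result. Our matched knockout lanes are empty, however, so all three regions depend on the receptor. Discarding the top would throw away real signal.

I will subtract local membrane background, divide the top intensity by the sum of all three regions in each lane, and compare fed with starved cells. I will report these as proportions in the digitonin extract.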